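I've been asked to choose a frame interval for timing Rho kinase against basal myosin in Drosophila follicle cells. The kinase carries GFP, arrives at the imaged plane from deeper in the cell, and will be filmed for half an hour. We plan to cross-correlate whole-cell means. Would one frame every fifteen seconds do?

No frame rate helps if averaging has already erased the pulse, as it can when the ingredients of an average disagree. In rubber-hand experiments, a wrong-sided hand weakens the feeling of ownership but hardly alters duplicated touch, so a combined score blunts the effect. In these cells, myosin phosphatase needs a local measurement because it shuffles within the basal plane, where gains and losses cancel.

But my kinase comes from outside that plane. The depleted pool isn't in my mask, so each arrival raises the mean. Whole-cell traces are right for this job.

I expect a lead of about a minute, which would span four frames. I'll go with fifteen seconds, correct bleaching and cross-correlate the whole-cell means as planned.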